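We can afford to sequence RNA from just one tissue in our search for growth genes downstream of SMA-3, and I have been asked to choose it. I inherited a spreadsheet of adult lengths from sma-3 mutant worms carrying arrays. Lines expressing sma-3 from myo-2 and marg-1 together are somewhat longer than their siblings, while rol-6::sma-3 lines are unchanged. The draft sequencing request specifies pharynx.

These lengths arise from both the tissue targeted and the promoter used. Collagen promoters such as rol-6 and dpy-7 can be active in hypodermis without giving Smad rescue, so I could be discarding the tissue we need. Before ordering sequencing, I'll test elt-3::sma-3 and compare the pharyngeal mix with and without rol-6::sma-3, measuring carriers against siblings in several lines. Rescue by elt-3, or added length from the combination, keeps hypodermis on the shortlist. Experience with these promoters differs among labs, which is another reason to check our own strains.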